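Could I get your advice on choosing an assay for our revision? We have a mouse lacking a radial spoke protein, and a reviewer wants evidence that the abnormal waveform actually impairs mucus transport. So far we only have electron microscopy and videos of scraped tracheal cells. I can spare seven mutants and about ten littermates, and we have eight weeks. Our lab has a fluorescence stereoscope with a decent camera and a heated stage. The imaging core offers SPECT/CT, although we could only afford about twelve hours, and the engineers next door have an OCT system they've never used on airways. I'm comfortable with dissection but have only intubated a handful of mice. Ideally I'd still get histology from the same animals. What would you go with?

I'd track fluorescent beads on freshly excised tracheas under your stereoscope. It measures transport directly, needs no intubation and leaves tissue for histology.

1. Practice on three littermates, leaving seven per genotype.
2. Euthanize by anesthetic overdose, fix a few rings, then open the remaining trachea lengthwise and pin it without stretching.
3. Keep it at 37°C in a humid chamber, with medium underneath only. Flooding or rinsing removes the mucus your reviewer is asking about.
4. After ten minutes, add about 0.1 to 0.2 µL of dilute 1 µm beads at the distal end. Record three to five fields for 30 to 60 seconds at 10 frames per second.
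5. Use TrackMate, blinded, to measure net velocity toward the larynx, directionality and fraction moving. Include stalled beads, and treat each mouse as one replicate.
6. Fix the trachea, lungs and head. Retained nasal mucus would give you supporting evidence in vivo.

Run both genotypes each day and finish imaging by week four, leaving time for histology. Seven per group should reveal a large defect, but could miss a subtle one.

SPECT/CT is better only if the reviewer insists on in vivo clearance, since learning delivery could consume your twelve hours. Breathing can also move tracer and mask a ciliary defect. This may vary between setups, so check live scans against tracer delivered immediately after euthanasia at 37°C, when cilia still beat. OCT is worth trying on practice tissue if you also want mucus depth.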